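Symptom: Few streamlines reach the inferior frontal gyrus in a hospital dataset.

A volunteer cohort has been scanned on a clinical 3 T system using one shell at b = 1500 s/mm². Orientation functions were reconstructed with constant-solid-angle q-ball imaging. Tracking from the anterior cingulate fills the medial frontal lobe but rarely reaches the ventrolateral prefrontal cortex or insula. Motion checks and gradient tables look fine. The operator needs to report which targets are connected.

Marking these targets as unconnected would probably record false negatives. The lateral fibers cross the cingulum, forceps minor and anterior thalamic radiation, which capture passing streamlines. Adding seeds mostly sends more streamlines down those same bundles.

To diagnose the fault, view the orientation functions lateral to the seed and look for dominant front-to-back lobes.

To fix it, mask that crossing white matter on a template, avoiding the cortical boundary. Register the cohort with reorientation, and sample every function along the same few hundred directions. Compute the between-subject standard deviation separately for each voxel and direction. Inside the mask in native space, divide each amplitude by its matching deviation, so that small, reproducible lobes gain weight. Rerun anatomically constrained tracking with the original settings.

To verify the repair, confirm that probability has moved toward medial–lateral directions and that the routes resemble macaque tracing. If every frontal target gains equally, you may only have flattened the functions. Validation is thin and does not cover multi-tissue deconvolution, so report both runs.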